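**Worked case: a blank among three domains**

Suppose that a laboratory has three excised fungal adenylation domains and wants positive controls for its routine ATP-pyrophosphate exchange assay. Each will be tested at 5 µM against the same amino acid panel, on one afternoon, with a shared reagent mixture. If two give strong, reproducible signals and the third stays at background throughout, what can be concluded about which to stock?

Spoiled reagents are the natural first worry, but the shared mixture would have worked for two domains.

More interesting is that a candidate is being rejected on a signal that takes more than activity to produce, which can cause sound candidates to be lost. Exchange needs adenylation to reverse, and a working domain can appear inert, probably because it goes only forwards. Someone assigning its substrate would rescreen by hydroxylamine trapping.

The third domain may well be such an enzyme, but the decision is the same either way. A positive control for exchange has to produce exchange counts, and this one does not. Stock the other two, record the best substrate and expected counts for each, and include one in every run beside a no-amino-acid blank. List the third as unsuitable for this purpose, with no further testing.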